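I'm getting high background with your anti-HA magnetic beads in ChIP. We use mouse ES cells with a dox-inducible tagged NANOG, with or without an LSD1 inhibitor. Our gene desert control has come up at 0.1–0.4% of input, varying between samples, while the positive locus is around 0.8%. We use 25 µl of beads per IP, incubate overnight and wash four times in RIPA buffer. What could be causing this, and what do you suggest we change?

The likeliest cause is chromatin sticking nonspecifically to the beads overnight, with uneven wash carryover explaining the variation. Your enrichment is only two- to eightfold, and I'd aim for a desert signal below about 0.05%.

Try 10 to 15 µl of beads, blocked for an hour in 0.5% BSA, and shorten the IP to two to four hours. Preclear with plain magnetic beads. Wash for five minutes each, twice in RIPA, twice in RIPA with 500 mM NaCl, once in 250 mM LiCl buffer and once in TE. Move the beads to a fresh tube before eluting, since chromatin also sticks to plastic.

The next suspect is large or insoluble chromatin. Fix for 10 minutes in 1% formaldehyde, confirm that every sample shears to 200 to 500 bp, and spin at 16,000 g for 10 minutes before the IP. Match chromatin amounts, as LSD1 inhibition can change growth and differentiation.

Excess NANOG can also bind nonspecifically, so blot for it and titrate dox towards endogenous levels. The inhibitor might itself shift transgene expression, so blot both arms and, if they differ, adjust dox separately to match them.

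To tell these apart, run the old and new protocols on induced and uninduced chromatin. High background without dox implicates the beads or chromatin, while background only with dox points to overexpression. Include a second negative locus. If it persists, switch to a ChIP-validated HA antibody with protein G beads before comparing inhibitor effects.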